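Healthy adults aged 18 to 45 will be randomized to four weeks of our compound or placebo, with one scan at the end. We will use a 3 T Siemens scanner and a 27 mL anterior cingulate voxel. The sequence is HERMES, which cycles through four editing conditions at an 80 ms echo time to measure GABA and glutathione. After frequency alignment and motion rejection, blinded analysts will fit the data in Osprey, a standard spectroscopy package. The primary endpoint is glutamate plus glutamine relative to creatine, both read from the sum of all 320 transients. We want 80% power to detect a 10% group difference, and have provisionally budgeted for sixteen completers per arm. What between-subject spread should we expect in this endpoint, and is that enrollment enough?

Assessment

Sixteen per arm gives 80% power, at a two-sided 5% level, for a difference of about 1.02 standard deviations. A 10% effect therefore needs a between-subject spread just under 10%. Can this endpoint deliver that?

Is thermal noise the obstacle? A 27 mL voxel and 320 transients give plenty of signal, even after some motion rejection, so I doubt it. Does creatine add much? It varies by a few percent in healthy young adults, but it also cancels coil loading and dilution by cerebrospinal fluid, so I would keep it.

What happens to glutamate and glutamine before they reach the sum? By 80 ms, their coupled multiplets have dephased and partly decayed, leaving less distinctive shapes to fit. Then, in half the transients, the GABA editing pulse at 1.9 ppm also catches their protons near 2.1 ppm, altering the coupled signals near 2.35 and 3.75 ppm, and suppresses the neighboring NAA peak. The sum thus blends differently perturbed spectra. Osprey can model the nominal pulses, but frequency drift changes their actual effect from person to person. Can alignment undo that? It shifts the recorded peaks, but cannot reverse what the pulses did to the spins. Errors in separating overlapping signals from the baseline will not average away either.

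How large might the total be? Taking biological variation as about 7% and measurement variation as 10 to 18%, both my estimates, adding in quadrature gives roughly 12 to 19%. At 15%, sixteen per arm gives about 45% power, and 80% requires about 37. At 20%, it requires about 64.

I would expect a spread near 15%, plausibly 12 to 20%, and I think sixteen is probably too few, though I am less sure of the exact figure. I would budget for about forty completers per arm, with a prespecified blinded variance check partway through that can raise enrollment. Otherwise, a real 10% effect is about as likely to be missed as found.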